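What does a reagent's specification leave out? Kidney fucosidase, sold to remove fucose from sugar chains, can help to break down chains that have none, so fucose is overcounted. The probable culprit is a trace of a second enzyme.

Likewise, empty plasmid DNA that passes an endotoxin test can slow tumours in mice. Detergent extraction largely removes the effect, so an undetected bacterial contaminant is probably responsible. Both materials meet their specifications while carrying activity that belongs to the preparation.

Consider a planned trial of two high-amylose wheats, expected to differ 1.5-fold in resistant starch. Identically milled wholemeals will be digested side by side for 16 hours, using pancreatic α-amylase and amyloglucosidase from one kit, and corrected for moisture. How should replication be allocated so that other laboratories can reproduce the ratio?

Every replicate shares one biological preparation, so its peculiarities recur in every tube and never enter the error bar. Like the fucosidase or the plasmid, this amylase may contribute something that is credited to the sample, giving a precise ratio that others cannot recover.

Replacing the α-amylase lot can by itself double a wholemeal reading, although kit controls and purified starch hold steady. Because flours respond unequally, the ratio can move too. The cause is unproven, and no clean-up is established.

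Therefore replicate lots as well as plots. Take at least three biological replicates per wheat, and assay every one with each of two α-amylase lots, keeping other reagents identical. Calculate a ratio for each lot. If they differ, publish both and limit the claim to their common ground.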